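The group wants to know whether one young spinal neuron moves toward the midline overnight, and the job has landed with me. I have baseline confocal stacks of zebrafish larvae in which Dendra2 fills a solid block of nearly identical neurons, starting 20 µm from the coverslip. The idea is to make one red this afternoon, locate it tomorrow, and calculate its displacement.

If I accidentally mark a deeper cell, I could mistake it for migration tomorrow. That rules out 405 nm, which converts along its entire cone.

I need primed conversion, which our unmodified confocal can manage at NA 1.30. I will scan inside a shallow soma at 2 µs per pixel, combining 3 µW of 473 nm with 1.5 mW of 635 nm light simultaneously until it is detectably red. I expect roughly 4–8 µm of axial spread, but that is gel-based, so I will track only larvae whose side views show one red cell today.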